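Dear student,

Rising tumour markers might persuade you that a blood vessel model is improving. Yet as vessels on a chip receive more medium conditioned by tumour cells, they can become too distorted to carry fluid reliably, probably from overstimulation.

A glowing tube of the protein smURFP can mislead too. When bacteria are strongly induced to make it, most chains lack pigment, probably because its supply falls behind. Both systems look busy after their useful output has begun to fall. That brings me to your plan.

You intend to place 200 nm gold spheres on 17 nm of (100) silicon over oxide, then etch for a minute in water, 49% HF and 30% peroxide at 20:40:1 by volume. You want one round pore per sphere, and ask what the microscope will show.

You too have fixed the stimulus without trying a milder one, and surplus stimulus can change what gets made. Yours is peroxide, at about 160 mM. I expect plenty of etching, like those markers and that glow, but far fewer round pores than spheres.

Biology can't supply the details. In such thin films, however favourable the HF ratio looks, the spheres wander sideways and leave slits under 10 nm wide, some micrometres long. Probably ample oxidant keeps them working once the oxide blocks their path.

Please change to a fresh 160:320:1 mixture, which keeps the HF concentrated and gives 20 mM peroxide. Etch for your minute, with full HF precautions, and check a test chip for slits by SEM. With that bath, expect round pores of 4–5 nm.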